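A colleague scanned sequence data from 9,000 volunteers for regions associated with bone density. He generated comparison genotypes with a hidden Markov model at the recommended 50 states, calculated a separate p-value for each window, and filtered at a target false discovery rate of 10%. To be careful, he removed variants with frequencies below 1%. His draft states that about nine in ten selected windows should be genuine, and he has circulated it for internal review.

The claim is not yet supported. Hidden Markov knockoffs, his comparison genotypes, can exceed the target when windows are scored by marginal p-values. This affects common variants too, so his frequency cutoff offers no assurance. A likely, though unproven, explanation is that null windows absorb more signal from correlated causal variants than their knockoffs do. I recommend rerunning with sequential regression knockoffs, which behave better with this score.

1. Put tightly linked variants into clusters, and interpret each cluster as a unit.
2. Taking variants in order, regress each dosage on nearby correlated variants outside its cluster and their existing knockoffs. The fitted values plus permuted residuals form its knockoff.
3. Produce M = 5 sets jointly. This steadies selection and reduces the minimum number of discoveries at q = 0.10 from ten to two.
4. Obtain T = −log10(p) identically for real and knockoff windows. Include ancestry principal components, because knockoffs do not remove stratification.
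5. Subtract the median of each window's remaining scores from its largest to get its margin. Count real winners R and knockoff winners K with margins reaching t. Accept real winners at the smallest t where (1 + K)/(M × max(1, R)) ≤ q.

My main request is that he validate the generator and score together. Correlations across clusters should survive replacing one variant with its knockoff. He should then simulate hundreds of traits with realistic, known effects on the volunteers' genotypes, run the entire analysis, and average the fraction of selected windows with no causal variant, entering zero for empty selections. Several distance tolerances will help distinguish near misses from remote errors. Permuting bone density cannot substitute, since it leaves no signal to leak.

If calibration holds, "nine in ten" can stand as an approximation. If he keeps the original analysis, he should give its simulated rate or label 10% as nominal and possibly too low.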